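When you map a compound's binding site by comparing melting temperatures (Tm) of full-length and truncated proteins, a detergent can mimic a small, domain-dependent shift. In differential scanning calorimetry of human Hsp70, the compound PES and the detergent CHAPS, each at 100 µM, raise the full-length Tm by 1–2°C, and neither shifts the isolated nucleotide-binding domain. Assigning a site to the deleted region on that pattern alone risks spending mutagenesis and chemistry on an unproven pocket.

One possible explanation is nonspecific contact with the deleted region, but a real, weak site could look the same. A detergent match is therefore no reason to discard a compound. PES still modestly inhibits Hsp70-driven protein refolding.

This mimicry isn't established for other proteins or fluorescence-based melting assays, but a detergent control is cheap, so include it anyway. Detergents can also lower Tm: CHAPS at 1 mM slightly destabilizes the lipid-binding protein CD1d, and several other detergents lower its Tm by roughly 10°C. Results differ between labs, so check the direction and size of the shift with your own protein.

Melt every construct in triplicate with vehicle, compound, a known ligand, and CHAPS at the compound's concentration. One workable setup is 7.5 µM protein and 100 µM additive in matched buffer with 1% DMSO. Subtract each construct's vehicle Tm to get the shifts. If CHAPS reproduces the compound's pattern, treat the site as unresolved. If it does nothing or shifts Tm the opposite way, keep the domain as a candidate.

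In either case, test saturation independently, with the known ligand as a positive control. One way is surface plasmon resonance with twofold dilutions from 200 µM, solubility permitting. Look for a plateau, which for one site should not exceed the immobilized protein response multiplied by the compound-to-protein molecular weight ratio. Isothermal titration calorimetry, with dilution heats subtracted, is another option. Failure to saturate leaves both nonspecific binding and a weak site possible.

A plain comparison with vehicle is still enough when you only want to know whether stability changes, or when a structure or stoichiometric binding to an isolated domain has already located the site. To locate a new site, run a concentration-matched detergent control on every construct, and require structural evidence or saturable, domain-dependent binding before assigning it.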